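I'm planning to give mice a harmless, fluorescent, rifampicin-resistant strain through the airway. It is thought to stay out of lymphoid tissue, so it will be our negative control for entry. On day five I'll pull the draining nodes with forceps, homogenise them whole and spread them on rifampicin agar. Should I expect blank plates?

Most people would fear colonies from resident flora, but your selective agar should deal with those.

My concern is that you're sampling more than the place you care about, and anything lying against a target then gets added to it. Cultured epithelia show this: reporter-positive cells resting on the sheet inflate estimates of delivery into it.

Your forceps will bring along the capsule and attached lymphatics. Bacteria stranded there grow too, so you could reject a perfectly good control.

Don't count on blank plates. Strains that stay almost entirely outside can give roughly 100 to 1,000 colonies per mouse, though yours needs measuring. Alongside culture, section untrimmed nodes from additional mice, stain for B220 and CD3, and count bacteria by compartment across whole sections. A true negative control should leave the B-cell and T-cell zones essentially empty, whatever sits at the margins.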